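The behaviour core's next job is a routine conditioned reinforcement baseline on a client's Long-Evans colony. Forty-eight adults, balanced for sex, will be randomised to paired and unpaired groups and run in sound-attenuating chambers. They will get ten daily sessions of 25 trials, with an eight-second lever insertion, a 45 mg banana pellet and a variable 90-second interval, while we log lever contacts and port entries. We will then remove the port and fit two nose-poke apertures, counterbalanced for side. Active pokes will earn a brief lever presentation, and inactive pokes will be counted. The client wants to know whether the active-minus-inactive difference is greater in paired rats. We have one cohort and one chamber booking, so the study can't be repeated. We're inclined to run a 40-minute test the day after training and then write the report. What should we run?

With only one cohort, we need the lever to have gained value by test day and to keep it long enough to measure. Ten sessions give 250 pairings, which should be ample. Each session delivers just over a gram of food, so satiety is unlikely in adults, and a 90-second interval against an eight-second cue makes the lever a strong predictor. More training would probably add little.

The lever's value will run down during the test because no pellets follow it. A much shorter session might end before the rats discover which aperture works, while a much longer one would mostly add time after responding had faded. Forty minutes sits comfortably between those. Teaching the poke with food beforehand would raise the counts, but would spoil the claim that the lever alone supports a new response.

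Could other behaviour crowd out poking? The port will be gone, so checking it can't absorb the session. Paired rats may spend time on the lever, but each presentation is brief and they must poke to get another. Lever movement may be mildly rewarding in itself, yet the unpaired group has the same exposure and earns the same movement. Inactive pokes account for general activity, and counterbalancing handles side preference.

Our main uncertainty is how many rats in this colony will favour the port during training, since they may work less for the lever and shrink the group difference. That would be a true feature of the baseline the client wants, and the contacts and entries we already log will let us recognise it. Selecting only lever-directed rats would undo the randomisation. Twenty-four per group should detect a fairly large effect, though a small one could be missed.

We'll run the study as proposed, with the 40-minute test the day after training, and report the paired versus unpaired difference in active-minus-inactive pokes with its confidence interval.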